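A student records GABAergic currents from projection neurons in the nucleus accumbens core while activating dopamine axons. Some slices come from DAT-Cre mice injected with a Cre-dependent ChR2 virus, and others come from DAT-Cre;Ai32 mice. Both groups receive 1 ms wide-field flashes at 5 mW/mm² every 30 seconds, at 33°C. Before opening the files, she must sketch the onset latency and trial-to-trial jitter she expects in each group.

**1. What should her sketch show?**

It should show longer latency in Ai32 mice, but equally low jitter in both groups, with overlapping points. The reporter presumably makes less ChR2, so axons reach threshold later, yet a strong flash can still fire them reliably.

**2. Why is it a mistake to scale jitter up along with latency?**

Jitter is the standard deviation of latency, L, across sweeps. A delay c that recurs on every sweep moves the mean and leaves the spread untouched: SD(L + c) = SD(L). The remaining variation mainly reflects the pathway, which the groups share.

**3. How can she test her sketch?**

She should measure flash onset to current onset on single sweeps, check for drift, and calculate a mean and standard deviation for each cell. She then compares each measure separately, using Mann–Whitney tests and confidence intervals. The evidence for similar jitter is limited, so small differences remain possible. If she sees failures or extra scatter, she should vary light power to check for marginal stimulation.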